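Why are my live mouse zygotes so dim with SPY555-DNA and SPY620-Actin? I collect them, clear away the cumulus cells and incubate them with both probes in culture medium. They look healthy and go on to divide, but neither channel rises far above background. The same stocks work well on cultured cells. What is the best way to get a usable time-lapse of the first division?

Take off the zona pellucida before adding the probes. Hold the zygotes in acid Tyrode's only until you see it dissolve, then rinse straight away, gently, in several KSOM drops. Its porosity makes this seem unnecessary, but labeling is reported to become much stronger, whereas raising dye or laser levels risks disrupting division. Work out exposure afresh on the treated embryos, as your present settings may overexpose them. Support is limited to one lab's qualitative account, so verify it against untreated siblings under the same nonsaturating conditions.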